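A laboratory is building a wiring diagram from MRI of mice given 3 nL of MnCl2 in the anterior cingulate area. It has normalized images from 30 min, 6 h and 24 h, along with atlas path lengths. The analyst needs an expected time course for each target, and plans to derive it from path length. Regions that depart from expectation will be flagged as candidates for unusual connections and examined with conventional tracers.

Those expectations follow from two relations. First, arrival time equals length divided by speed, so 8 mm at about 5 mm/h takes under two hours. Both delayed scans come later, so a distance model would flag ordinary targets.

Second, regional manganese changes at the rate of supply minus clearance. As the deposit empties, direct supply falls, so provisionally expect even the distant locus coeruleus to decline between 6 and 24 h. A loaded striatum may keep supplying the nearer pallidum and nigra, so expect gains there. Flag departures from these directions, remembering that timing alone cannot count synapses.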